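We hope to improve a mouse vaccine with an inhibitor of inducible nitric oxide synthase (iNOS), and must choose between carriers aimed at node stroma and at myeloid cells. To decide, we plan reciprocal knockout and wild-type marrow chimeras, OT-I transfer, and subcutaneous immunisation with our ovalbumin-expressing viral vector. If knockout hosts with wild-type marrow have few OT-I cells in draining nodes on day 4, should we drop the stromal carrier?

That count would not justify dropping it. After subcutaneous viral infection, irradiated iNOS-deficient hosts with wild-type marrow fail to trap lymphocytes and have low day 4 specific counts. Intact knockouts have about double the wild-type number, so the chimera could steer you the wrong way.

Check this with your vector. Leave some mice of every chimera type unvaccinated, include all-wild-type chimeras, and add both unirradiated genotypes. Count total and OT-I cells in a fixed node set. Compare vaccinated-to-unvaccinated ratios of total cells between hosts irradiated together and given the same marrow. A clearly smaller rise in knockout hosts leaves the stromal contribution unresolved. Then compare every chimera's direction with the intact knockouts, since wild-type hosts with deficient marrow trap lymphocytes yet also respond weakly.

Is this sure to identify your target? No. You can rely on the controls to expose failed swelling or a reversed effect, but they repair neither. Cell-specific deletion without irradiation is worth trying, though it is not a proven solution. If either check fails, keep both carriers and try that deletion before choosing.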